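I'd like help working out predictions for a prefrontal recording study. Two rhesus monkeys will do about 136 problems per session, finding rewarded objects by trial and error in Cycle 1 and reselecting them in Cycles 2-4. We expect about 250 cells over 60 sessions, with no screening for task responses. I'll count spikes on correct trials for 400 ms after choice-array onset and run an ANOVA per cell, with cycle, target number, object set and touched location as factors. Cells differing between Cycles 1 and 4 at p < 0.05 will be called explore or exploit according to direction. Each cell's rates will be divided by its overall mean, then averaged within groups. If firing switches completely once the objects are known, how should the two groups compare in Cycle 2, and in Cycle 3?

Sorting cells by a contrast and then averaging them works when the data you examine are independent of the data used to sort them. At p < 0.05, up to about a dozen of your 250 cells could qualify by chance, and even real cells will have their Cycle 1 versus Cycle 4 difference inflated. Cycles 2 and 3 play no part in that contrast, however. Chance cells should show essentially no group difference there, so they will dilute a real separation without creating one.

That independence could fail if slow changes in firing tracked cycle, as they might in a design with one long block per condition. Your cycles recur across about 136 problems per session, so electrode drift and satiety should spread almost evenly across them.

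Dividing by the overall mean also affects the picture. With similar numbers of correct trials per cycle, about three quarters of that mean comes from the known-object state, so Cycles 2 to 4 will sit nearer to 1 than Cycle 1 does. For illustration, an explore cell firing at 10 spikes per second in Cycle 1 and 5 thereafter gives 1.6 followed by 0.8. An exploit cell going from 5 to 10 gives about 0.57 followed by 1.14. The ordering reverses, but the later gap is only about a third of the initial one.

If the switch is complete once Cycle 1 ends, the exploit group should therefore already lie above the explore group in Cycle 2, and by about the same amount in Cycle 3, with explore below 1 and exploit above 1. Cycle 4 may show a somewhat wider gap purely through selection, so do not read that as continued learning. The fair test is Cycle 2 against Cycle 3: equal gaps fit a complete switch, whereas a gap that is absent or clearly smaller in Cycle 2 suggests a gradual transition, provided behaviour shows that the objects were already known.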